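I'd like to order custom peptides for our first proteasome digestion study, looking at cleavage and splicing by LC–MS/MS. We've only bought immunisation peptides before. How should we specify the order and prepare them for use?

Order at least 95% purity, ideally 98%, with free termini, no carrier or added cysteine, and the HPLC trace and mass spectrum. About 5 mg each, split into 1 mg vials, is plenty. Tell the supplier that deletion sequences matter, because they can mimic spliced products, and ask for capping after each coupling. TFA salt is usually fine. Add net peptide content if you want quantitative kinetics.

Start with a few substrates of 20 to 30 residues, including a published splicing substrate as a positive control. Favour similar lengths near 30, and analyse products retaining an original end separately: they tend to be spliced more often, so short substrates can inflate the spliced share. Where you can, avoid cysteine, methionine, N-terminal glutamine and long hydrophobic stretches.

Warm vials to room temperature before opening, then dissolve to about 1 mM in water. For hydrophobic peptides, make 5 to 10 mM in DMSO and keep it at or below 1% in the digest. Store single-use aliquots in low-binding tubes at −80 °C.

For a pilot, try 40 µM peptide with 1 to 2 µg of 20S in 100 µL of detergent-free buffer at 37 °C. Sample at 0, 1, 2, 4 and 20 hours, stopping with 1% formic acid.

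Run each stock and a no-enzyme incubation through your full splicing search, since even 98% material contains detectable impurities. Their fragments appear only with enzyme, so also search each stock for faulty precursors and exclude products sharing their junctions. Later, order synthetic copies of key spliced hits to confirm retention times and fragmentation, and check that they recur with independently synthesised substrate.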